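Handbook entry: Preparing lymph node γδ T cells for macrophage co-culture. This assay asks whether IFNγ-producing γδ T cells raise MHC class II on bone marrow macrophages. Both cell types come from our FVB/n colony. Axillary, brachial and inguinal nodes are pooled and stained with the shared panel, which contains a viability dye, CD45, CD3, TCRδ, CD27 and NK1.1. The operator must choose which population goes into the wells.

1. Gate live, single CD45⁺ CD3⁺ TCRδ⁺ cells to exclude other IFNγ sources.
2. Collect CD27⁺ cells, placing the boundary with a fluorescence-minus-one control, because CD27 enriches IFNγ producers in FVB/n.
3. Leave NK1.1 ungated. It favors CD27⁺ IFNγ-biased cells in C57BL/6J, but in FVB/n it favors CD27⁻ IL-17-biased cells. Requiring it wastes cells without proven benefit, and using it alone enriches the wrong subset.
4. Stimulate a spare aliquot and stain for IFNγ and IL-17A, because CD27 does not guarantee purity.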